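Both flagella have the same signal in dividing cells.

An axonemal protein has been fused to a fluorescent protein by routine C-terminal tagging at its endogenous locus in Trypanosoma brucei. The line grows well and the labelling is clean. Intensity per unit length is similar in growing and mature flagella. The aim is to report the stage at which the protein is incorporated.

The protein may enter during assembly, or tagging may have hidden its late arrival, perhaps by exchanging the 3′ untranslated region or altering binding. How often this happens is unknown, and neither clean localisation nor more imaging excludes it.

Make an N-terminal line that preserves the native 3′ region, using the same fast-maturing fluorophore in both lines. Compare their background-subtracted new-to-old ratios per unit length. If both are near one, report incorporation during assembly. If they disagree, stain untagged cells with an antibody. Until then, restrict your claim to the fusion.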